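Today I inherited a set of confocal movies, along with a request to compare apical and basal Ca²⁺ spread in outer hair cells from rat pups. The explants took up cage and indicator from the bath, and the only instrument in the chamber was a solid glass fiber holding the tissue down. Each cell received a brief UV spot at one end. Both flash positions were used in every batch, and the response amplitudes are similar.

Before trusting a directional comparison, I ask whether anything was feeding chelator into one end of the cell. An attached whole-cell pipette does that with unspent cage, which is probably why patched cells can show sluggish, lopsided spread. Here the compounds came from the bath, and a solid fiber opens no route into the cytoplasm. There was no reservoir, so I can analyze the movies as they are.

I will subtract each pixel's preflash mean, divide by that same mean, and display the result along the cell axis over time. At each position I will find when the signal reaches half its peak. Regressing distance on those times gives one speed per cell, and I will compare the two directions batch by batch.

My ordinary checks still apply. Longer plateaus in bigger responses would suggest saturated dye, and a late peak far from the flash would suggest release from stores. If neither appears, I will report the speeds and their difference with uncertainties, noting that cage and dye contribute some buffering. No new experiment is needed.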